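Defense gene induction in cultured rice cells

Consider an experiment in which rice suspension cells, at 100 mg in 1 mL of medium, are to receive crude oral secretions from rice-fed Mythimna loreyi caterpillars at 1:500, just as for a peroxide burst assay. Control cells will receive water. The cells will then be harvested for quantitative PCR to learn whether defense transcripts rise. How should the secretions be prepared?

The secretions can be used crude. Extra preparation matters when H2O2 from rice leaf strips is measured with luminol, because these secretions dim the light even at 1:500, and a flat trace cannot rule out a burst. Here the readout is transcript abundance, which involves no luminol, and crude secretions do induce defense genes in rice cells. Dialysis is therefore unnecessary. Treat the cells at 1:500, harvest treated and control samples at matching times, extract the RNA, and compare transcript levels after normalizing to a stable reference gene.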